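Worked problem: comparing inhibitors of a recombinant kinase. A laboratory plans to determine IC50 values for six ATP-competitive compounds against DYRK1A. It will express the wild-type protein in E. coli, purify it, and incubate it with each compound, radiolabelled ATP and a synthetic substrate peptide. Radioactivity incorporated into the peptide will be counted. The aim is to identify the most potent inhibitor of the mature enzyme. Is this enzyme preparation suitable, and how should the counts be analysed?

Use the purified wild type as planned. Mature DYRK1A phosphorylates peptide substrates and responds to conventional inhibitors, so it supplies exactly the activity under study.

The preparation would fail if the readout were the kinase's own Ser97. That residue is phosphorylated during folding, and purified wild type adds essentially no phosphate there when given ATP. Such experiments call for the Y319E mutant expressed in the cold. Here, however, the phosphate goes onto a separate peptide, which enters the tube unphosphorylated. The mutant would offer no advantage, and it can be two- to threefold less sensitive to an inhibitor in peptide assays.

Choose an enzyme concentration and reaction time that keep product formation linear, and hold ATP constant across all six titrations, since the IC50 of a competitive inhibitor depends on it. Include vehicle reactions and blanks without enzyme. Express each count as (compound − blank)/(vehicle − blank), and fit a four-parameter logistic curve against concentration. Report the wild-type IC50 values with the ATP concentration, and select the compound with the lowest.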